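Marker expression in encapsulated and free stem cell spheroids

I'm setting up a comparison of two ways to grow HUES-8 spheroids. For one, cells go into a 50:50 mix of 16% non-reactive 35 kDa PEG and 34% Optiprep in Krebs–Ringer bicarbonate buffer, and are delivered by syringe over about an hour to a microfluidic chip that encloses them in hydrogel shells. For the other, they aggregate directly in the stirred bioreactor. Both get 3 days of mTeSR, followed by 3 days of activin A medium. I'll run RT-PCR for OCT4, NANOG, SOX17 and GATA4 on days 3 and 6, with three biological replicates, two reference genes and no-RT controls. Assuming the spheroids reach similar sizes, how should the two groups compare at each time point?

Let's follow the transcripts from the syringe to the PCR tube. Only the encapsulated cells spend an hour in PEG and Optiprep, which could stress them and alter expression. However, both are largely inert and get diluted away, and three days in mTeSR spans many lifetimes of these messages. We would need a lasting change of fate, which is unlikely after so brief an exposure.

Next, activin must cross the shell to induce the endoderm transcripts. It is about 26 kDa, and even with diffusion slowed a hundredfold, it would cross a shell tens of micrometres thick in roughly minutes to an hour. An ordinary permeable hydrogel won't impose the day-scale delay needed to matter.

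Finally, shells could trap some RNA during extraction. Provided we break them and lyse the cells, losses should affect targets and reference genes similarly and largely cancel.

We should therefore expect the groups to look alike at both times. On day 3, both should show high OCT4 and NANOG with little SOX17 or GATA4. By day 6, both should show strongly increased SOX17 and GATA4 and declining pluripotency markers, although some OCT4 and especially NANOG may persist under activin.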